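On a quick reading, I'd have said that targocil's success against *Staphylococcus aureus* in broth guarantees that it works in serum. It doesn't. The wall polymer whose export it inhibits can still pile up in serum, well above the growth-stopping dose, and no one knows why. What I take from this is that a laboratory setting can flatter an attacker.

Now for my own job.

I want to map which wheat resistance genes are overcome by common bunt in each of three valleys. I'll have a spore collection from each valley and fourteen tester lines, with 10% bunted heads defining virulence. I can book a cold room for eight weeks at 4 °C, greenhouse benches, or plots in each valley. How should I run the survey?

My attacker is the fungus, and the cold room and greenhouse would be my broth. Although I'm surveying spores, I read their virulence from plants, whose resistance depends on how they're raised. Indoors, more lines succumb, probably because of the extended early cold. My map could show virulence against genes that still protect those valleys' crops. The resemblance to the bacterium is only one of pattern.

I can't take the 10% threshold indoors, so I'll book the plots. Each collection goes on seed at 0.75 g per 100 g, sown in its own valley in autumn, with checks and two randomized blocks of about 140 plants per plot. I'll map a gene as overcome only after two seasons above 10%, and mark any indoor-only failure as unconfirmed.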